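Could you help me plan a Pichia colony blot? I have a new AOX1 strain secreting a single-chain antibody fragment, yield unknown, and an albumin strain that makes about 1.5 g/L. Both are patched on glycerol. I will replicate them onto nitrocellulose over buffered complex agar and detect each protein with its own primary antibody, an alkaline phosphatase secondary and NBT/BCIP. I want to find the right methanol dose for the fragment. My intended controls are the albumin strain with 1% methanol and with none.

Add an empty-vector strain and make that your negative control. Your albumin strain may be just as dark without methanol as with 1%, which could lead you to discard a working assay. The likely reason is that AOX1 partly derepresses after leaving glycerol, while the membrane collects protein for hours. Even a small share of that strain's output could saturate the stain, so trying lower doses will not bring back contrast.

1. Replicate all three strains onto plates with 0, 0.01, 0.025, 0.05, 0.1, 0.2, 0.3 and 1% methanol, making one set per antibody. Incubate the methanol-free plates separately to keep vapor out.
2. Wash all cells off the membranes before staining, since their own phosphatases convert NBT/BCIP.
3. Develop every membrane within a set equally, but time the two antigens independently. Watch closely, as color can appear within 30 seconds.
4. Read the controls first. Expect pale empty-vector patches and, with anti-albumin, dark albumin patches throughout. If the empty vector also stains, look for residual phosphatase or nonspecific antibody binding.
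5. Choose the dose from the fragment strain's own series. If it secretes weakly, expect staining to emerge around 0.05–0.2%, making 0.2–0.3% a plausible working dose.
6. If the fragment is also dark everywhere, measure diluted culture supernatants to show dose dependence. Shorter incubation or a repressing glucose plate might restore contrast, but pilot either first.
7. Before concluding that equally dark patches express equally, Western blot serial dilutions of supernatants from cultures of matched density.

The evidence for full staining without methanol is limited, the mechanism is unconfirmed, and vapor could contribute. Your separately incubated plates will show whether it happens in your hands. Do not carry the expectation over to liquid yields, minimal media or plates with a repressing carbon source.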